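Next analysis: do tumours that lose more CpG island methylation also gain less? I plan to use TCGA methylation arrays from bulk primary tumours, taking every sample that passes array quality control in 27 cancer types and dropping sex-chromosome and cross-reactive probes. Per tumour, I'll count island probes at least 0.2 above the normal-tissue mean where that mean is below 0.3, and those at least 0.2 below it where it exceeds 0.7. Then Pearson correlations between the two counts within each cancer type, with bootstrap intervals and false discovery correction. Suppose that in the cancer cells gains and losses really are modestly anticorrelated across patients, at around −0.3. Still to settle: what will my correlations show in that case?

The obvious expectation is a correlation near −0.3 in each cancer type, perhaps weakened a little by noise.

However, bulk tumours contain stromal and immune cells, and array quality control does not select for purity. An observed methylation shift is roughly the cancer-cell shift multiplied by the tumour fraction. A true change of 0.4 appears as 0.32 at 80% purity and is counted, but as 0.16 at 40% purity and is missed. This applies to gains and losses alike, so pure samples score high on both counts and impure samples score low on both.

That spread of purity is common within TCGA cancer types, and the fixed threshold can turn it into severalfold differences in counts. As a rough illustration, if purity explains 40% of the variance in each count, the observed correlation is about 0.4 + 0.6 × (−0.3), or +0.2. Explaining just a quarter would erase the negative signal. Bootstrapping and false discovery correction leave this bias untouched.

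I should estimate purity independently from copy number and mutation data, correct the methylation values before thresholding, exclude very impure samples, and check the result within narrow purity bands.

As planned, the analysis will not recover −0.3. Correlations will be pushed upwards, probably to near zero or positive in many types, and could suggest the opposite of what the cancer cells are doing.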